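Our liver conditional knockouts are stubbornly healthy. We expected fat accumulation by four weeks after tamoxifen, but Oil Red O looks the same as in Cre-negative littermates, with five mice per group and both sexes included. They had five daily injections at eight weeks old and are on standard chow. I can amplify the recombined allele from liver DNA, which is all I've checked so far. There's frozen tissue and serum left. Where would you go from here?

I'd first measure how complete the knockout is, since that PCR can be positive when only a few cells have recombined.

1. Run a western and RT-qPCR within the floxed exon on the frozen liver. Expect roughly 80% loss or better for a hepatocyte-enriched gene. Nonparenchymal cells retain the floxed allele, so stain sections if it's ambiguous.
2. If deletion is poor, try AAV8-TBG-Cre in floxed mice, around 1e11 genome copies each intravenously, with a control vector.
3. If deletion is good, assay liver triglyceride, which is more quantitative than Oil Red O, plus serum ALT and lipids. Plot the sexes separately, though your groups will reveal only large effects.
4. If those are normal, challenge a larger cohort with 8 to 12 weeks of high-fat diet, since chow often hides lipid phenotypes.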